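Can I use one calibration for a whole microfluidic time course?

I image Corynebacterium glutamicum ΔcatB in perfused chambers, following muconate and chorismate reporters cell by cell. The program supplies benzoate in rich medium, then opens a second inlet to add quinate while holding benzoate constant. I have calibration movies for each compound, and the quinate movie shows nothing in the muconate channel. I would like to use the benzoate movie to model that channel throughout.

Calibrating one inlet at a time is standard, but it never tests the mixture your cells finally see. A compound can be silent alone, have no route to the ligand, and still strengthen the real precursor's signal. Quinate does this to the benzoate response in your background, at doses down to 0.1 mM.

Set up four separately perfused lanes containing medium (M), benzoate (B), quinate (Q) and both (BQ). Keep benzoate unsaturating and below about 1 mM. At matched times after induction, take mean cell intensities and compute E = (BQ − Q)/(B − M). Replicate with independent cultures, since neighboring cells are not biological replicates, and record elongation rates because growth dilutes the reporter.

If E stays near 1, your calibration is reasonable at those doses. If it is higher, calibrate the mixture or repeat the lanes with ΔqsuB. That deletion blocks the diversion of quinate carbon to protocatechuate and should abolish the amplification. Both reporters will then need new curves.

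The effect's size under perfusion is uncertain, and brightness alone cannot establish greater muconate production.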